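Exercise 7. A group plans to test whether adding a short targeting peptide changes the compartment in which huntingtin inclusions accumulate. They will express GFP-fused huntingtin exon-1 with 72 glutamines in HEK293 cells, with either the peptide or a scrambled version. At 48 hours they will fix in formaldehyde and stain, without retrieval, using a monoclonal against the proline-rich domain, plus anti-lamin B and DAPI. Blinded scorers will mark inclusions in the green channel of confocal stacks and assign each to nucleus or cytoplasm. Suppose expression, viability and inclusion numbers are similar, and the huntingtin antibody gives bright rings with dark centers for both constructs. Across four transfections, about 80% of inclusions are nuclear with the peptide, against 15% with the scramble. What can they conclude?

The comparison is between about 80% nuclear inclusions with the peptide and 15% with its scramble, across four transfections. The constructs share the polyglutamine length, GFP tag and added amino acid composition. Expression, viability and inclusion numbers are similar, so heavier loading or selective death of cells with cytoplasmic inclusions is an unlikely explanation for such a large gap.

The bright rings with dark centers need some thought. A dense, formaldehyde-fixed inclusion can exclude antibody or bury its epitopes, particularly without retrieval, leaving only the surface stained. That is the likeliest explanation here, and the rings do not show that the inclusions are hollow or lack huntingtin inside.

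This could bias the result if the antibody decided which inclusions were counted, since nuclear and cytoplasmic deposits might differ in accessibility. However, the scorers mark inclusions by GFP, which is part of the protein and needs no reagent to penetrate. The rings also appear with both constructs. Even an incompletely stained inclusion has a clear position, so retrieval or another antibody would add little to this question.

Cytoplasmic inclusions can press into the nucleus and appear nuclear in a flat image. Confocal stacks with lamin B and DAPI allow the scorers to see which side of the envelope an inclusion occupies, and a few ambiguous cases could hardly produce a 65-point difference. Blinding guards against their expectations. Free GFP released by cleavage should be mostly diffuse, and antibody staining around the inclusions supports their containing huntingtin. I therefore see no difference in detection that plausibly substitutes for a difference in location.

They can conclude that the peptide, relative to its scramble, strongly shifts the accumulation of these huntingtin exon-1 inclusions toward the nucleus in HEK293 cells at 48 hours. I am confident in that reading, and it needs no additional experiment. They should report the four transfections as the replicates, with each pair of percentages shown. The claim should stay with where inclusions accumulate, because a single fixed time point does not establish where they first formed or how the protein got there.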